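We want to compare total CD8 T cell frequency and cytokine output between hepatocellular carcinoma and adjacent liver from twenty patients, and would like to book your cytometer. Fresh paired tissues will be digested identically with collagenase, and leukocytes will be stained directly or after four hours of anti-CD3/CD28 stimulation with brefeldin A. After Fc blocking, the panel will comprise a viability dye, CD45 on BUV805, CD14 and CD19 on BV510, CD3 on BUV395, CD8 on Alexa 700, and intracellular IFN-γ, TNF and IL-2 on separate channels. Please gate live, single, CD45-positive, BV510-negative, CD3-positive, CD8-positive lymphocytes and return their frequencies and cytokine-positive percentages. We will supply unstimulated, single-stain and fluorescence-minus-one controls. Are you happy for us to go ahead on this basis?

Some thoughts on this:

The aim is to count all CD8 T cells, so I need to know whether any would disappear before the final gate. Could collagenase strip their markers? Preparations contain some other proteases, but CD3 and CD8 are abundant, and modest losses should leave them distinguishable in identically digested pairs. Stimulation also lowers surface CD3, but frequencies come from directly stained cells, and the unstimulated controls will show how far the gate must accommodate that shift.

Does the BV510 channel remove only monocytes, macrophages and B cells? Liver is autofluorescent in this range, although small lymphocytes are much less so, and the fluorescence-minus-one control will reveal that background. Fc blocking limits nonspecific binding. But CD14 is not wholly confined to myeloid cells. Human liver contains CD8 T cells that carry CD14 acquired from neighbouring myeloid cells, and these are activated, tissue-resident cells that respond strongly to receptor stimulation, although labs differ on how common they are. They would pass the singlet gate, stain specifically and then be discarded.

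Would losing a minority matter? Suppose they make up 10% of CD8 cells, and 60% of them produce IL-2, against 15% of the rest. The true positive fraction would be 19.5%, but I would report 15%, having removed nearly a third of the producers. Would pairing cancel that? It would only if the loss were equal in both tissues. Tumour and adjacent liver differ in their myeloid and stromal surroundings, so I cannot assume that, and twenty patients would simply make a biased difference more convincing. With CD14 and CD19 sharing a detector, I also could not cleanly distinguish these cells from T cells stuck to B cells afterwards.

I am happy to book this once the panel is changed, because I think the risk of excluding real CD8 T cells is high, though its size in these patients is uncertain. Move CD14 to its own channel, and gate CD3-positive, CD8-positive singlets without excluding CD14, reporting the total alongside the CD14-positive and CD14-negative fractions.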